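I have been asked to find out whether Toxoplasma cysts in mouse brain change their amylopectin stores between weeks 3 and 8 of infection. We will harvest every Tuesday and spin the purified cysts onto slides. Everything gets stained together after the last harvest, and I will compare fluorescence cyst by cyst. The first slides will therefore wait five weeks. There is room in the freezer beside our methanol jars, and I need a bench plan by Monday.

My biggest decision comes on harvest day. I would normally choose alcohol to stop glycogen from leaching, but amylopectin granules are insoluble in water, like starch. Fixing and storing cysts in methanol at −20 °C actually weakens their periodic acid–Schiff (PAS) fluorescence. I would probably still see the trend, but fixed thresholds would make the stores look smaller.

So I will fix each harvest for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep it in PBS at 4 °C. I won't move fixed slides into methanol either, because that combination is untested. The evidence for dimming is qualitative and doesn't separate fixation from storage.

Is five weeks too long? No limit is established, so I will split one preparation and compare short and long storage.

At the end, all slides get 5 minutes in 0.5% periodic acid and 10 minutes in 1:10 Schiff reagent in darkness, followed by ten tap-water washes. I will image about 30 random cysts per harvest at one nonsaturating exposure.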